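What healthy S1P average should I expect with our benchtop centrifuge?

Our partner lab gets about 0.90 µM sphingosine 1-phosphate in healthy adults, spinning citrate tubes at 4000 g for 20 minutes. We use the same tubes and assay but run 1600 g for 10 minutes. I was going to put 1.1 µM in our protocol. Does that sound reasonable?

Adjusting upward may get the direction wrong. Your spin can already remove most platelet S1P, while their long, hard one can add a little, possibly from compressed red cells.

Get residual platelet counts at both sites first, because clearance differs inexplicably between labs. If many remain, re-spin the separated plasma. Once counts confirm removal, roughly 0.8 µM is a reasonable guess.

Reports on this effect conflict, so run fresh split samples through both protocols and use 0.90 × exp(mean(ln(yours/theirs))) as your final value.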